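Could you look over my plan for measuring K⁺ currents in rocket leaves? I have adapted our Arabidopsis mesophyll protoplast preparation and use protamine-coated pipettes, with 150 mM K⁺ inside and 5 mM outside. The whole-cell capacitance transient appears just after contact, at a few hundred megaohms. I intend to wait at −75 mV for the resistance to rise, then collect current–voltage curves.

Start with a 0 mV command, set before contact. Your cells open before reaching a gigaseal, and Arabidopsis protoplasts that do this often develop a growing inward current and die at negative holds. Allow about ten minutes for the current to fall and level off, check resistance and access with small steps, and rest at 0 mV for 20–30 seconds between sweeps, even if K⁺ channels remain open. This advice comes from one laboratory's Arabidopsis experience, so compare drift and survival in pilot rocket cells before committing to either voltage.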